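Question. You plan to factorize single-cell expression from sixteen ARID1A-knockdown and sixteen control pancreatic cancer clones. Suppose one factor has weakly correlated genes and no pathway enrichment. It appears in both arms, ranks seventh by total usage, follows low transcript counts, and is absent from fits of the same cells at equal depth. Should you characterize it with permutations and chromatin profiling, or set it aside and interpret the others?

Model answer. Rejecting a candidate for lacking the usual hallmarks is risky, because real but atypical cases lack them too. After ARID1A knockdown, an incoherent factor can represent transcriptional variability, probably because different cells derepress different genes. Discarding it would then understate heterogeneity, and one would first compare its cell-cell similarity and its association with clone dispersion against factors from shuffled data.

That error requires a biological signal rejected on appearance alone. Here there is separate evidence of origin. Usage follows transcript counts, and the factor vanishes when depth is equalized, whereas a variability axis should survive matching. This factor tracks data quality, so label it technical, set it aside and interpret the others. Neither permutations nor chromatin profiling is needed.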